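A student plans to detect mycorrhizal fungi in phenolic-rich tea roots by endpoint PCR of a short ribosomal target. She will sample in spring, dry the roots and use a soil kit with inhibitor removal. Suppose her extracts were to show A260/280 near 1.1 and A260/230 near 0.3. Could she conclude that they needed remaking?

That conclusion would substitute a customary sign of success for success itself. Such substitutions condemn every true case that lacks the sign. Similarly, a weak drug's real binding site can be dismissed because the drug fails to displace a labelled mimic, possibly a tighter binder.

Here the sign is a clean spectrum, and she risks discarding amplifiable DNA. Coffee-root kit extracts give bands at these very ratios, while CTAB extracts with slightly better ones can fail. For tea, that is grounds for a trial.

She should dilute to a nominal 20 ng/µL and amplify 2 µL in 25 µL with AMV4.5NF and AMDGR. A distinct 300 bp band and blank no-template control would establish usability. Otherwise, she should vary the template both ways and spike a reaction before remaking anything.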